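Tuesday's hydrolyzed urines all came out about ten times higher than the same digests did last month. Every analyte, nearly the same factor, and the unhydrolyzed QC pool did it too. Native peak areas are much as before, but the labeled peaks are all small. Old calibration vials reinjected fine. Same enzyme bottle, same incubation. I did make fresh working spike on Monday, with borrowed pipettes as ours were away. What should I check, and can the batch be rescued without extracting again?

Monday's spike is almost certainly about ten times too dilute, probably from a misread or different-range pipette. That explains both the small labeled peaks and the high unhydrolyzed QC.

Keep that solution. Make a fresh one with verified pipettes, add equal volumes of each to identical amounts of unlabeled standard, and inject in triplicate. Weighing water at Monday's pipette settings may reveal the mistake.

You can probably rescue the batch. Multiply each result by that analyte's labeled-to-native ratio with Monday's spike divided by the ratio with the fresh spike, which should give about 0.1. Accept and document the correction if the QC passes, the labeled peaks exceed 10:1 signal-to-noise, and the measured ratios lie within calibration. Extend the curve if necessary, and re-extract only samples that still fail.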